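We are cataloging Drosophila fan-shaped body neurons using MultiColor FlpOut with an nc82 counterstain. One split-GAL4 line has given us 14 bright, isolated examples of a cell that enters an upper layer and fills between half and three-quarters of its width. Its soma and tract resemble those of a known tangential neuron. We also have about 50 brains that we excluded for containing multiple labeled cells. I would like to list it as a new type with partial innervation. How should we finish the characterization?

Hold off on naming it until you have seen it outside this line. A split-GAL4 line can apparently truncate the arbors it labels, and all 14 examples share that risk. Collecting more would reproduce the error, as would consulting the line's full expression pattern. Strong signal argues against overlooked branches but cannot establish normal development.

1. Divide each arbor's width by its layer's width, and mark both edges against nc82. Endpoints that wander without regard to anatomical boundaries are suspicious. Consistent ones would still not prove normality.

2. Retrieve the 50 excluded brains and measure any recognizable types whose arbors you can separate. Compare each with the same type in other lines. Shortening of several types in your line alone points to the line.

3. Give most of your effort to finding the target independently. Choose a driver that preferably shares neither hemidriver, and keep the reporter and staining protocol unchanged. An electron microscopy reconstruction from another genotype will also do. Match on soma, tract and arbors outside the fan-shaped body, and ignore layer coverage while matching. Examine that known tangential neuron first.

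4. Let that source decide. If it reproduces the partial arbor, accept it without correction. If the same cell spans the layer, record the full extent. If you cannot get confirmation, describe the coverage as specific to this line and possibly an underestimate, and run any model with both partial and full coverage. A cell filling only half its proper width would lose potential partners and could even be mistaken for a columnar neuron.

5. Report 14 cells from one line, and label the form putative while it remains confined to that line. A short arbor alone should not define a type. Elaborate projections to different targets would be more persuasive, while rarity may just reflect stochastic labeling.

Your cell may well be normal, as partial coverage is for columnar neurons. Support for truncation is qualitative and narrow. Driver toxicity has not been tested as its cause, and nobody knows how many lines are affected or how much is typically lost, so do not apply a standard correction.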